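Does a bacterium that clears milk agar pay its own way on milk protein? Some Pseudomonas mutants clear it perfectly well with one enzyme, yet depend on neighbours for a second that growth requires. Evidence for one part of a job overstates how often the whole job gets done.

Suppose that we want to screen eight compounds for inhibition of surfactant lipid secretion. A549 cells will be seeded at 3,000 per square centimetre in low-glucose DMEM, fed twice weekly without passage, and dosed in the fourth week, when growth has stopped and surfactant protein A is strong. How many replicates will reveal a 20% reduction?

Surfactant protein A is our cleared agar, and lipid export is the unfinished job. We would be overestimating the output available to inhibit, and could dismiss active compounds.

These cultures secrete most per unit protein around day 7. By day 25 they make hardly any phosphatidylglycerol, and their mature appearance conceals weak respiration and extensive death. Extra dishes cannot repair that.

Estimate replication in young cultures instead. Label vehicle controls from day 5 in serum-free medium with 0.5 µCi/mL carbon-14 acetate, harvest on day 7, and confirm viability in unlabelled wells. Repeat with independent seedings, and use their variation in secreted counts per unit protein to calculate the number needed for a 20% change.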